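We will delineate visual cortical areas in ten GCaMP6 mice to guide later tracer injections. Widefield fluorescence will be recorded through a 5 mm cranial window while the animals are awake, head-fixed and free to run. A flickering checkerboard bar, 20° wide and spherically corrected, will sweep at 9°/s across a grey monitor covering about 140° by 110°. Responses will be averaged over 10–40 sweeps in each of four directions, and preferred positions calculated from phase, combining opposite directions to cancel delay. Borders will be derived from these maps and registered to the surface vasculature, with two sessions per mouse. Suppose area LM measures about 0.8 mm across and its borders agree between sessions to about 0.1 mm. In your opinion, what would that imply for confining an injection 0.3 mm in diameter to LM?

Phase mapping assigns each cortical location a preferred visual position, and reversals in that progression mark area borders. Combining opposite sweeps cancels response delay, while averaging suppresses running-related fluctuations that are not locked to the stimulus. Registration to vessels then provides landmarks for the pipette.

A 0.3 mm injection centred in an area 0.8 mm across leaves about 0.25 mm on each side, roughly two and a half times the disagreement between sessions. Even a 0.1 mm border error would leave 0.15 mm of clearance. In my opinion, the maps are precise enough to confine this injection to LM, aiming at the centre of each mouse's own map.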